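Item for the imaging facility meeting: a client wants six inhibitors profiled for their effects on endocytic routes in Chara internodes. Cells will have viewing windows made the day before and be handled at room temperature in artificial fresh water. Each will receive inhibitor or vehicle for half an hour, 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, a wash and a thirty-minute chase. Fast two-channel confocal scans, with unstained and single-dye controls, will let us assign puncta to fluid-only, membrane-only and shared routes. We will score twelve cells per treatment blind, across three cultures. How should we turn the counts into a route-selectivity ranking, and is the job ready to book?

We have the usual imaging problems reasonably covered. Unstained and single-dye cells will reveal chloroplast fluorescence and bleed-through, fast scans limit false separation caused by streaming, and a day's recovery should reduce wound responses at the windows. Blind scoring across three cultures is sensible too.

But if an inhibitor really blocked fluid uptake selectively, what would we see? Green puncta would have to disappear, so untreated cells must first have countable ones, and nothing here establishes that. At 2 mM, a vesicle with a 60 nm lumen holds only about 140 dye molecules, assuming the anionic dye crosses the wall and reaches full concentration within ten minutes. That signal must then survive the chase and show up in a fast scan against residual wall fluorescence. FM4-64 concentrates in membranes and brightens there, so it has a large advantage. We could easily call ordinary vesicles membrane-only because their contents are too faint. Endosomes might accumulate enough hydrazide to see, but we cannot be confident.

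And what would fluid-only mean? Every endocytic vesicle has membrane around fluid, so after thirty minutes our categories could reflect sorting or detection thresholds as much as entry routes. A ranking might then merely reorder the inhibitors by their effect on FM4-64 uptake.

The categories could also arise before anything enters the cell. Does adding two dyes together mean that they arrive together? An anionic hydrazide and a cationic, amphiphilic dye may cross a negatively charged wall at quite different rates. If the lag takes up much of our ten minutes, ordinary vesicles would form with only one label. We cannot tell how large the lag is, and simply finding green puncta would not expose it.

We can separate arrival from uptake, because cold suppresses endocytosis far more than diffusion. We should hold the booking and compare the planned pulse with joint loading on ice for several times as long, say 45 minutes, followed by a cold wash and the same warm chase. We will confirm that streaming resumes, then score the fraction of green puncta carrying FM4-64.

If nearly all become double-labelled, the fluid-only class was probably a staining effect, and we offer an overall uptake ranking. Otherwise, we extend loading until overlap levels off before considering sorting or routes.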